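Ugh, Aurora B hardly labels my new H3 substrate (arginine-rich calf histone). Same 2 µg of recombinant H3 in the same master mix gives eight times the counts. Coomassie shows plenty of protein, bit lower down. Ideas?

My bet is that most of that protein isn't H3. "Arginine-rich" only describes amino acid content, and this crude fraction can be mostly H4, H2A and H2B, all of which run below H3 and are much poorer Aurora B substrates. Your 2 µg may contain only a few hundred nanograms of H3, and the recombinant control clears the kinase and master mix.

The other good candidate is clipped H3. Thymus preparations can lose the N-terminal tail to proteolysis, which removes Ser10 and also shifts the band down. Existing modifications near Ser10 could lower labelling a little, but wouldn't explain the gel.

To tell them apart, run the calf material beside 0.25, 0.5, 1 and 2 µg of recombinant H3 on a 15% gel, and blot onto 0.2 µm membrane with a C-terminal H3 antibody. A weak band at full length means little H3, while a strong, faster band means clipping. An autoradiograph of the two reactions will show which band carries your counts.

The simplest fix for either is to stay with recombinant H3, or use an H3 tail peptide spanning Ser10 on phosphocellulose paper if cost matters. If you need native substrate, buy individually purified H3 and check it on a gel first. You can also load the current material by the intact H3 content you measure for that lot, though the extra histones may interfere.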